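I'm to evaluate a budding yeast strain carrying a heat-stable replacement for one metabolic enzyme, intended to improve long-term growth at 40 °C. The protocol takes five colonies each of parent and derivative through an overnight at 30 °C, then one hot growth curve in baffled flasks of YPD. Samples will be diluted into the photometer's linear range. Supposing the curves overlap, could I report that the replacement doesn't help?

A saturated photometer is the first thing people suspect when dense cultures read alike, but the dilutions take care of it.

The weak point is that the verdict comes from a single moment in the cells' history. Earlier conditions leave a physiological state behind, and that state can decide whether an effect shows at all. Insulin-producing cells from rats divide in response to glucocorticoids when freshly cultured, but for unknown reasons can stop responding within a week in serum-free medium, so an active compound looks inert.

Those cells get tested too late, whereas mine would be tested too early. For a day or two after leaving 30 °C, a more tolerant yeast can look just like its parent. Perhaps both are living off cell components made overnight, though that hasn't been shown. Overlapping curves would justify only "no difference detected immediately after the shift", and anything stronger might bury a working construct.

Running the curve longer won't help, since saturated cultures hardly divide. I need to transfer all ten lineages daily into fresh YPD at OD600 0.1, holding 40 °C within half a degree and noting each 24-hour density. The evidence on the delay is thin, so I'll plot about seven passages and extend the series until both strains level off. My report will compare the strains over the last three, using one mean per lineage.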